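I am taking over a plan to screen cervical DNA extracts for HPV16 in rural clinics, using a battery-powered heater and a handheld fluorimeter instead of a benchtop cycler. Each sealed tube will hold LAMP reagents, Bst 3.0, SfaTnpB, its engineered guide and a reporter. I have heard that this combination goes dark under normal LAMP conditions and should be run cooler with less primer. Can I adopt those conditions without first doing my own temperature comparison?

Yes. These are the very enzymes that detect best at 46–48 °C in a diluted, low-primer mix, and those conditions carry across several targets and work on clinical material. A battery-powered block holding the liquid at 48 °C gives me the same chemistry as a cycler.

What I heard is right. With primers and polymerase at full strength, DNA accumulates at 54–65 °C while the reporter gives nothing. The nuclease's own ceiling of roughly 55 °C is a poor guide to the complete mixture, in which primers and polymerase combine to inhibit it. My leading explanation for much of the failure at 60 °C or more is that heat further saps an already hampered enzyme. Around 54 °C I can only guess at too much product or a complex that falls apart.

First I will assemble each 35 μl reaction with 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4 and 2.5 μl 10× FastDigest Buffer. SfaTnpB and reporter go in at 250 nM each and guide at 750 nM, with extract and water completing the volume. That leaves primers at about a third of their normal share, and trimming much further would sacrifice signal.

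Next I will hold the tubes at 48 °C for 40 minutes, give them 5 minutes at 80 °C and read them against positive and no-template controls. I won't demand a gel ladder, because a strongly fluorescent reaction can lack one at this temperature.

Then comes the validation any new diagnostic needs. I will dilute an HPV16 standard, looking for a limit of a few copies per microlitre, challenge the assay with related HPV types, and compare cervical extracts against qPCR.

I am skipping the temperature comparison and specifying 48 °C with the lean mix.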